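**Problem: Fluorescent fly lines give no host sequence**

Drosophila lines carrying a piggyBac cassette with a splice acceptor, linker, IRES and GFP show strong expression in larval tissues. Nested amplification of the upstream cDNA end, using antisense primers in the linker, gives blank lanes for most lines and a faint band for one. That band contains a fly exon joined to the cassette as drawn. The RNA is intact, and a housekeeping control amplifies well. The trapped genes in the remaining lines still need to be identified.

**Possible cause:** The mature RNA may lack your primer sites. A cryptic acceptor just ahead of GFP can take the place of the designed one, so that the linker and IRES leave with the intron. Fluorescence does not exclude this, and splice-site scores may not distinguish the two acceptors. The faint band could represent a rare isoform.

**Remedy:** Moving the primers matters far more than adjusting the cycling conditions.

1. Design all three antisense 5' RACE primers within the GFP coding sequence, since any message that produces fluorescence retains it. Avoid stretches shared with other fluorescent markers in the stock.
2. Measuring from the start codon, begin with positions 200–300 for reverse transcription, 120–180 for the outer reaction and 50–100 for the inner reaction.
3. Make fresh cDNA and repeat the amplification, including the line that gave a band. The old linker-primed cDNA is unsuitable.
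4. Sequence the products, including those that look too small. Loss of the linker and IRES shortens a real product.
5. Align each sequence to the cassette, working upstream from GFP. Mark where the match ends, remove the cassette portion and map the rest to the fly genome.
6. Check for an AG immediately before that point in the cassette and a splice donor at the end of the host exon. Unannotated untranslated exons can lie tens of kilobases ahead of the coding region.
7. Use genomic flanking PCR to verify that the insertion sits downstream of the donor in the correct orientation.
8. Compare acceptor positions among independent lines. Where the IRES is lost, do not assume that GFP translation is independent of the host reading frame.

**Limits:** This remedy is inferred from sequence evidence for a single construct in one species. Whether IRES folding causes the switch is unknown. Return to linker primers if your junctions show that the mature transcripts keep the linker.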